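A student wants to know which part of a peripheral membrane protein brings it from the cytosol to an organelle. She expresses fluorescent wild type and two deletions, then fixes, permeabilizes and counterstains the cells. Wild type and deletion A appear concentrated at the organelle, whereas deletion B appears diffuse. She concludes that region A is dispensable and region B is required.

**1. Does the contrast between the deletions justify her conclusions?**

No. Detergent can remove soluble protein and leave a tiny bound remnant looking prominent, so A may have lost most of its targeting. Processing can also erase real localization, so B may target well in life. One diffuse mutant does not show that the assay ranks the others correctly.

**2. What should she measure?**

She should image living cells at matched, near-endogenous expression, avoiding saturation, and draw the organelle mask from an independent marker. After background subtraction, percent targeted is 100 × summed protein signal in the mask / summed whole-cell signal. She needs about 20–30 cells per construct across separate transfections, with wild type and free fluorescent protein as references.

**3. What can she report meanwhile?**

She can say that A is detectable at the organelle and B looks dispersed after fixation, with both requirements unresolved. Findings differ among laboratories, so she should compare each construct live and processed to learn whether either error affects her protein.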